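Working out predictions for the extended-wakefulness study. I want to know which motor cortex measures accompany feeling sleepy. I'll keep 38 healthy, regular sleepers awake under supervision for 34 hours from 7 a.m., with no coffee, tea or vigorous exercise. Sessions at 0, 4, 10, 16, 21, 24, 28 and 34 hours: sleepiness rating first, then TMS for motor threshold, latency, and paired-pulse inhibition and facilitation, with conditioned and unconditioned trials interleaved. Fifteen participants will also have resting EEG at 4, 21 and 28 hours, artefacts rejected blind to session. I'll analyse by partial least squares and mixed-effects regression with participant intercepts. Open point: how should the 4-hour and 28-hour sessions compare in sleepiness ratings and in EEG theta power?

Counting from 7 a.m., I get 11 a.m. on the first day for the 4-hour session and 11 a.m. on the second for the 28-hour session. Between them lie 24 additional hours awake. Accumulated sleep pressure raises both subjective sleepiness and waking theta power, so the two should move together.

I do need to consider whether circadian rhythm could drive both. Across all eight sessions it will contribute, especially around 21 hours, which is 4 a.m. But this particular pair is matched for clock time. A night awake under lights might shift circadian phase by roughly an hour, whereas it would take a shift of many hours to put 11 a.m. near the circadian trough. In regular sleepers, that is too small a disturbance to rival a whole night's lost sleep.

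I also wonder whether tired participants' blinks and slow eye movements could inflate theta. They can, but I am rejecting artefacts blind to session, and much of their power lies below the theta band. Rejection might even remove some of the drowsiest stretches and slightly shrink the difference. Neither effect seems likely to create or erase the expected rise, and caffeine and vigorous exercise won't be there to mask it.

I therefore predict clearly higher sleepiness ratings and higher resting theta power at 28 hours than at 4 hours, with the theta increase probably most evident frontocentrally. Ratings may have eased from their early-morning peak as circadian alertness returns, but they should remain well above the first morning's values. I can compare the sessions within participants, using all 38 for ratings and the fifteen for EEG, and reasonably read the difference as the effect of extended wakefulness at matched time of day.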